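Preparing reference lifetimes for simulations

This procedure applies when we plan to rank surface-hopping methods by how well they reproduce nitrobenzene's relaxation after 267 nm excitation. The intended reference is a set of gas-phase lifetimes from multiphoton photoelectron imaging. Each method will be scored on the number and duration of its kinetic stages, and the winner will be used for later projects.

1. Obtain broadband transient absorption at 267 nm before scoring. Imaging misses a step of approximately 5 ps that appears in solution, so an imaging-only reference could penalize a simulation for predicting something real.

2. Use about 10 mM nitrobenzene in hexane and in isopropanol, probing 340–750 nm. This covers both the decaying and the rising absorption and exposes solvent dependence.

3. Examine band shapes, because the assignment to T2 feeding T1 has computational support but no proof. Fit cooling first if bands shift or narrow. Favor an intermediate if fixed bands decay and rise together.

4. Calculate any such intermediate's ionization channels. Its preferred cation state might exceed the probe's reach, in which case its simulated population would not map onto the electron signal.

5. Keep solution lifetimes out of the gas-phase targets. The slowest decay is roughly ten times longer in hexane than in isolated molecules.

6. Score femtosecond singlet dynamics against imaging, which follows them well. Reject no method merely for having a picosecond stage that the images lack.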